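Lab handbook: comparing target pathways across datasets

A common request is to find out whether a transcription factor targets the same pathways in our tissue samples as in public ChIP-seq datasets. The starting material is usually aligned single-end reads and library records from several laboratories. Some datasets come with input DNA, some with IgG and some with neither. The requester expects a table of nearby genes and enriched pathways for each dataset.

Call peaks with and without each control before building any gene list. A control that underestimates background can multiply weak MACS2 calls, creating apparent pathway differences.

1. Set `--nomodel --extsize` to the measured insert size, because faulty automatic estimates also inflate counts.
2. Run each version at `-q 0.05`, remove blacklisted regions and compare overlaps. Severalfold growth makes a control suspect.
3. Repeat at `-q 0.01` and, for humans, at genome sizes of 2.45 and 2.7 billion. Instability signals marginal calls.
4. Score shared and run-specific peaks separately for summit height over flanks and motif enrichment over matched random regions. Pooling hides noise.
5. Keep controls that remove artifacts or add convincing sites. Where additions are mostly flat and motif-poor, use no-control calls minus obvious control pileups. Omission is not proven generally better, so inspect first.
6. Process compared datasets alike, so that settings cannot masquerade as biology. When some lack controls, start with no-control calls throughout and one genome size per species. Amplified genomes still need input.
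7. Confirm known targets and record all counts, then assign genes and test pathways.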